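Dear colleague,

Yeast can lose about nine tenths of the carrier Pex7 and still deliver proteins to its peroxisomes. With so much in hand, a transport mutant can look healthy until you make the carrier scarce.

Likewise, cold detergent leaves a protein in membrane rafts whether it is held weakly or firmly, and warm detergent frees both. Only an intermediate temperature distinguishes them. In both cases, the assay's conditions decide whether a partial defect shows.

Now to your plan.

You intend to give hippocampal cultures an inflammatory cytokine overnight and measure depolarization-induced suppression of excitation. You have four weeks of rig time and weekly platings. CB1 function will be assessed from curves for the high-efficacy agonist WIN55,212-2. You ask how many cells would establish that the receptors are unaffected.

No number would do it. WIN probably leaves receptors to spare, like the surplus Pex7, and may be as forgiving as cold detergent. More cells could simply make you more confident in wrongly blaming endocannabinoid production.

Nor can you count on intermediate doses. WIN's EC50, as well as its maximum, can hold steady while failing CB1 function nearly erases endocannabinoid signaling. Not every lab finds this, so spend your first week checking. Run the endogenous agonist 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM alongside WIN, stimulating at 0.1 Hz in treated and control sisters. Then set your sample size from the scatter in the 2-AG and THC responses.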